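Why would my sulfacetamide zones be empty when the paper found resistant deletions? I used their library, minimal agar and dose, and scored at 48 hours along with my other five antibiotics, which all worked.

Most likely 48 hours is too early for this drug, so your empty zones are inconclusive for now. A deletion usually gives only partial resistance to a sulfonamide, so mutants inside the zone may grow very slowly on minimal agar, even if they grow normally without drug. Allow about a week for sulfacetamide, although two days is enough for most other antibiotics.

If you still have the plates, put them back at 37 °C, bagged against drying, look daily and score on day seven. Otherwise, repeat with that longer incubation and a parent-only plate alongside for the whole week. Mark the zone edge at 48 hours and search just inside it under a dissecting microscope, since weakly resistant mutants should appear there first.

If the zones are still empty after a week, the next possibility is that the effective dose is higher than theirs. Thinner agar, a different application volume or a different medium supplement can change it, and methionine, purines and p-aminobenzoate all reduce sulfonamide activity. If your zones are wider than the published ones, try half and a quarter of the dose. Less likely, the relevant mutants have become scarce in your copy of the pool. In that case, go back to the earliest stock and plate about ten million cells per 10 cm plate, remembering that only the small fraction landing just inside the zone edge gets a useful test.

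The quickest way to separate these is to spot dilutions of one or two published hits and the parent on a twofold sulfacetamide series, and follow them for a week. Late growth of the mutants points to timing, and an advantage only at low concentrations points to dose. Good growth by 48 hours suggests they were missing from your plated sample. If they behave like the parent, verify the deletions and compare medium recipes.

Restreak any late colonies on the drug before counting them, because sensitive cells can creep in as the gradient flattens. Give these retests a week too, with the parent beside them. If zones remain unproductive, plate the pool on uniform agar just above the parent's MIC.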